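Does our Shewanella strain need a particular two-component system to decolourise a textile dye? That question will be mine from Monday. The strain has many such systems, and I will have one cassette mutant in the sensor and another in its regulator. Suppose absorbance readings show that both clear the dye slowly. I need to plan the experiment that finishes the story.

Most people would complement each mutant and stop. But rescue also gives any leftover protein its partner back, so it cannot prove that the system is needed. With one Burkholderia pair, disrupting either gene impairs swarming although disrupting both doesn't. That is a possibility to exclude for dye removal. I'll compare two independent double mutants with both singles and the parent before the dye runs out. A slow double rescued by both genes means the system is required. If the double clearly keeps pace with the parent, I'll report it dispensable here.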